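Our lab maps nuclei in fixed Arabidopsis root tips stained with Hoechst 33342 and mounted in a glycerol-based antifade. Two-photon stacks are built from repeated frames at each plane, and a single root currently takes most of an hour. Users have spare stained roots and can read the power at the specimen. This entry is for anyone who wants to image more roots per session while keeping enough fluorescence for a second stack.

1. Do not reject higher power by assuming cubic bleaching. Exponents differ between dyes, and DNA stains can lie near 2 or below, making speed much cheaper than expected. The evidence is sparse, and DAPI values cannot substitute for measuring Hoechst.
2. Calibrate on stained roots in your actual mountant and at your working wavelength, because each affects the dye's behaviour.
3. Plot log signal per frame, S, against log power, and fit the slope s below any flattening. Return to low power afterwards, since recovery indicates saturation and lasting loss indicates bleaching.
4. Record decays at three or more powers, using fresh fields and correcting for laser drift. Fit the rate per frame, k, from initial slopes if decays are not exponential. The log–log slope against power is b.
5. Choose the fastest setting with acceptable k/S, because this is the bleaching cost per photon. Below saturation, a power ratio r changes it by r^(b−s), so similar exponents mean little penalty.
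6. Compare finished stacks at matched counts, because the calculation cannot reveal structural damage or altered nuclear outlines.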